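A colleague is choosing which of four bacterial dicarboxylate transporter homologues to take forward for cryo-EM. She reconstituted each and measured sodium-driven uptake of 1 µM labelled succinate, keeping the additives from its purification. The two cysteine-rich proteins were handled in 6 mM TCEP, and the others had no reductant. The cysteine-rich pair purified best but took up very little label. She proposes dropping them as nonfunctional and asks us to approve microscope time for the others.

The two apparently inactive proteins are exactly the two assayed in TCEP. That reductant bears three carboxylates and was present at 6,000 times the succinate concentration. Although much larger than succinate, it can silence a dicarboxylate transporter at this level. The ranking may therefore reflect the buffers, and it cannot yet justify discarding the best preparations.

Before booking time, she should reconstitute and assay all four in one buffer containing 5 mM β-mercaptoethanol, removing the old TCEP first. She should also add neutralised TCEP at 0, 0.5 and 6 mM to each, with empty liposomes as blanks and identical final pH, sodium and potassium. Recovery after removal, followed by loss on addition, would implicate the additive. Sensitivity is established for only one transporter, so these homologues may differ.

The answer also affects the grids. TCEP may bind directly, so a sample frozen in several millimolar TCEP cannot be assumed to be ligand-free. She should choose targets from the repeated rates and freeze them with a reductant concentration that leaves transport intact.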